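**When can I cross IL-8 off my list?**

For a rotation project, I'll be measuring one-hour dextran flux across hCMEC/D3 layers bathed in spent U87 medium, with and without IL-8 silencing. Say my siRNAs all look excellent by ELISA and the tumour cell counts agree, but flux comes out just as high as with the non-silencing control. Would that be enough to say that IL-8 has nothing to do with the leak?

Not if you only use the medium straight from the flask. It is potent enough that even a good knockdown may go unnoticed at that strength, whereas at 1:20, silencing IL-8 reduces the permeability it induces in these cells.

Mix one part of each medium, control and knockdown alike, with nineteen parts of serum-free medium. Run those beside the undiluted media and a serum-free baseline, and report the comparison at both strengths. If flux falls with knockdown at either, keep IL-8 on your list. If it falls at neither, try adjusting the dilution until the control leak is partial, and compare again.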